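Does a glowing cell count as a corrected cell? When a replacement gene is delivered beside a reporter with a separate promoter, many cells may fluoresce while making almost no replacement protein, possibly because one promoter suppresses the other. A marker vouches only for the steps needed to produce it.

Apply this to a worked case.

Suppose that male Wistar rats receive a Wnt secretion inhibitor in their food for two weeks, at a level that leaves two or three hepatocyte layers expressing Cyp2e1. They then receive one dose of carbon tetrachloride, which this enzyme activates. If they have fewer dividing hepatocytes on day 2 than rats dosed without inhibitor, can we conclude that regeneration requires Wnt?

The injury is being inferred from a precondition, which can hold even when the process never finishes. Cyp2e1 resembles the fluorescence, and cell death the protein nobody checked. If damage is overestimated, a liver with little to replace will seem unable to regenerate.

In rats this remains a suspicion. Mice whose endothelial Wnt secretion is removed beforehand by Wls deletion can show no detectable injury from one dose, despite residual Cyp2e1, for reasons still untested. Other mutants with weakened pericentral markers show reduced or unchanged injury.

Therefore measure necrosis and the serum injury markers ALT and AST in both groups on days 1 and 2. To test regeneration, give carbon tetrachloride first and start the inhibitor afterwards, include inhibitor-only rats, and confirm comparable initial damage before counting divisions.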